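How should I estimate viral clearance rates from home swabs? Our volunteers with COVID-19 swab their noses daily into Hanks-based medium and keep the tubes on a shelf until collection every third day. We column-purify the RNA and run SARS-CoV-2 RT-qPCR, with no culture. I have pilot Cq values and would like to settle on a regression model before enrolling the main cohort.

Fix the collection tube before choosing the model. Your swabs wait for different lengths of time, and Hanks-based medium does not protect RNA from nasal RNases. Storage loss can therefore masquerade as clearance. At ideal efficiency, fold loss is 2^ΔCq, so a one-cycle delay looks like a halving of viral load. Treat the pilot slopes as provisional.

Give volunteers tubes containing proteinase K from the outset: 20 µL of 20 mg/mL stock plus 980 µL of nuclease-free water. Simply supplementing Hanks medium is a poor substitute. The water mixture needs no refrigerator, provided you replace unused kits fortnightly and process swabs within three days of sampling. Heat them still capped, for half an hour each at 37°C and 75°C, before purification. Keep infectious-sample precautions until that inactivation is validated.

The stability evidence is thin and does not cover hot homes. Check high and near-limit virus spikes, with and without nasal fluid, after zero, one and three days in fresh and aged tubes. Once waiting no longer shifts Cq and paired patient swabs agree, fit Cq against time.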